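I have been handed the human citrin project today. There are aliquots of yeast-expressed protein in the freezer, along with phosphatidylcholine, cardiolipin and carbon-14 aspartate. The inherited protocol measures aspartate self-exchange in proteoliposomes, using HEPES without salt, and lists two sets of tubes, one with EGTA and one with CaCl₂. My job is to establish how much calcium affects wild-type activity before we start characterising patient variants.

What else differs between those tubes? The cardiolipin loses its divalent counter-ions in EGTA, and there is no salt to compensate. Uptake could vanish for membrane reasons and return with calcium, which I would misread as activation. Citrin is known to behave this way, so I need magnesium throughout.

I will start by treating the buffers with 3 g/L Chelex, adding magnesium only afterwards, and requesting ICP-MS for residual calcium. The protein gets 30 minutes in 50 mM EGTA plus 50 mM EDTA. I will then desalt it into 5 mM EGTA, since any remaining EDTA would capture my magnesium. The liposomes must form in 5 mM EGTA with about 3 mM ultrapure MgCl₂, and my gel-filtration and wash buffers need magnesium too.

My baseline will be 20 mM HEPES at pH 7.4, 5 mM EGTA and about 1.5 mM free Mg²⁺. To get total magnesium in mM, I calculate 1.5 + 5 × 1.5/(Kd + 1.5), taking the apparent Kd in mM for my pH, temperature and ionic strength. The calcium tubes get about 6 mM CaCl₂ for 1 mM free. With EGTA occupied, they need only about 1.5 mM MgCl₂. I must reset their pH.

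How will I know that this worked? I will run citrin's transport domain alone in both buffers. If calcium stimulates it similarly, the sensor is not the cause. If it is inactive at baseline, I will increase magnesium until uptake levels off. I also want a folded mutant with its calcium ligands changed to alanine, because full activity would argue against magnesium or trace calcium acting there.

I will express initial rates per mole of incorporated protein and call it regulation only if the wild type responds and both controls stay flat. I expect no response. The membrane explanation remains indirect, so I would test leakage before asserting it.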